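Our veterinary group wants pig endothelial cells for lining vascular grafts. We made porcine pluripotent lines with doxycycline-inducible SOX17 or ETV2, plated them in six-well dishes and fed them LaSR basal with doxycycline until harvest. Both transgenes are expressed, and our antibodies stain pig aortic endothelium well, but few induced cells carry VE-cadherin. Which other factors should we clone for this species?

Hold off on cloning, because your scores may reflect the culture routine. In human cells, an early sparse passage can raise SOX17-driven VE-cadherin positivity roughly tenfold, and exchanging LaSR basal for plain DMEM/F12 can about triple ETV2 conversion. Neither effect is assured in pig cells, and the passage evidence is narrow even in humans, so check both directly.

Give each factor paired wells in LaSR basal, mTeSR and plain DMEM/F12, with identical induction times and added growth factors. Leave one well of each pair alone. Lift its partner with Accutase on day 2 and reseed on laminin-511 fragment with doxycycline and 5 µM Y-27632. Start at 18,000 cells/cm² and bracket that density. Treat uninduced controls likewise.

On day 5, stain and count. Poor survival can hide behind a good percentage, so calculate yield as (positive fraction × cells harvested) ÷ (fraction reseeded × starting cells).

Look for new factors only if these two stay low across media, densities and three to five days of induction.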